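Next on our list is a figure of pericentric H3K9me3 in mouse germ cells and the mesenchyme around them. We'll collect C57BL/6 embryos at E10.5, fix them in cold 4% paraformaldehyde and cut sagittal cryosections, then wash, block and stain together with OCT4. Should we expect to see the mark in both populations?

Yes, although comparisons like this can mislead when a preparation reveals the target in one cell type and conceals it in another. In germ cells at E11.5, routine fixation can make H3K9me3 seem lost beside normally stained neighbours, possibly because epitope availability changes. Those sections need another 30 minutes of fixation at 37 °C, with confirmation in nuclear spreads.

That problem depends on the stage, however, and you are collecting a day earlier. At E10.5, H3K9me3 is detectable in germ cell cryosections without post-fixation.

Go ahead with your usual protocol. Wash off the embedding medium, block for 30 minutes in 2% BSA and 5% donkey serum, and incubate with both primaries overnight at 4 °C. Photograph the two populations with the same settings, and expect signal over DAPI-dense regions in each.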